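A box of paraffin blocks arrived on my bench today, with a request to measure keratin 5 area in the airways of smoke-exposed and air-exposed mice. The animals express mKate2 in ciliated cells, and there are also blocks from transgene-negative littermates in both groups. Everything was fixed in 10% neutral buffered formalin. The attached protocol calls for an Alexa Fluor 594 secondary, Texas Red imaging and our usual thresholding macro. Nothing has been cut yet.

A quick run of that protocol would probably report ciliated cells as keratin 5. It is easy to suppose that solvents and hot wax finish off mKate2, but it can come through still fluorescent, in the same channel as this secondary. If keratin covered a tenth of the epithelium and separate bright reporter cells covered three tenths, my answer would be four times too large.

So my first slides will get no antibodies. I will dewax and rehydrate sections from both genotypes and both exposures, mount them with DAPI, and photograph all candidate channels with fixed camera and display settings. Smoke can change autofluorescence, which is why the littermates must match. Extra signal filling the ciliated cells would be the reporter. I have no figure for how much survives, and heat retrieval might lower it, so I will also include slides given any retrieval the antibody needs.

Meanwhile, I will regard Texas Red as taken and plan on Alexa Fluor 647. Before trusting the macro, I need it to find almost nothing in that channel on reporter-only slides, and the expected basal pattern on stained littermates.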